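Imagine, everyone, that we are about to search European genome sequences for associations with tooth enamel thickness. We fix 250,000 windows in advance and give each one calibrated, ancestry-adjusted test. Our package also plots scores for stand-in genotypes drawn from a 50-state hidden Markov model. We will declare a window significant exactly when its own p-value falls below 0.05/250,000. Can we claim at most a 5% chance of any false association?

Each p-value comes from real genotypes and measured enamel. The stand-ins, called knockoffs, only decorate our plot.

They matter when they set the cutoff. In simulated European-like sequencing with windows tested individually, the 50-state version overruns its false discovery target for rare and common variants, while five sequential regression sets stay within it. Before quoting errors on that basis, we would simulate traits on our genotypes.

Our cutoff, however, is Bonferroni's: 250,000 error probabilities of at most 0.0000002 total at most 0.05. So we run the scan and make the claim.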